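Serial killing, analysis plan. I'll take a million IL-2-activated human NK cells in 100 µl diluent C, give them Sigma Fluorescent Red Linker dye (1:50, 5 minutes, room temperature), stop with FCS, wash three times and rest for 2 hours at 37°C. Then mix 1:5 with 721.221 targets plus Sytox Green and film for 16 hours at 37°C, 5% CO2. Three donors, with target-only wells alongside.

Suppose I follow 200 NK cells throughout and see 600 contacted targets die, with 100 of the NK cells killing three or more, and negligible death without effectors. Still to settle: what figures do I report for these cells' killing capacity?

The direct reading is 600 kills among 200 NK cells, or three per cell, with half qualifying as serial killers. Negligible death in the target-only wells supports crediting those deaths to the NK cells.

Labelling could undermine this if it injured the effectors or interfered with their contacts, which would most likely lower the figures. However, this type of dye inserts into membrane lipid without chemically modifying receptors. Exposure lasts only five minutes, followed by serum, three washes and two hours of recovery, and the washing leaves little free dye to reach the targets. Cells that average three kills show no sign of substantial impairment, so I have no reason to adjust the numbers.

The direct reading holds. I will report a mean of 3.0 kills per NK cell over 16 hours, with 50% (100 of 200) killing three or more targets. I will give the distribution of kills and each donor's values alongside, specifying IL-2-activated cells against 721.221 targets at a 1:5 ratio.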